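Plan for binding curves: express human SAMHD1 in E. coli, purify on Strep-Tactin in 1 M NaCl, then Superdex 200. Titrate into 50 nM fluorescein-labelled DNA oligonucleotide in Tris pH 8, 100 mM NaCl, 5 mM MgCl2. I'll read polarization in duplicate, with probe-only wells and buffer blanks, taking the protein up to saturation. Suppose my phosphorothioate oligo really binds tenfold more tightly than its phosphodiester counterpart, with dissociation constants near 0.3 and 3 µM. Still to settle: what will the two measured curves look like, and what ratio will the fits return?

Let's start with what polarization needs: a small, intact probe that tumbles much more slowly when bound, at a concentration below the dissociation constant. A short oligo binding SAMHD1, about 72 kDa per monomer, gives us the size change. At 50 nM probe, simple one-site binding puts the midpoints at the dissociation constant plus 25 nM, or about 0.325 and 3.025 µM total protein. Ignoring depletion therefore only takes the ratio from 10 to about 9.3.

Will the probe stay intact? Magnesium would support any copurifying bacterial nuclease, and the phosphodiester oligo would be the more vulnerable. Its fragments would tumble quickly, making binding look weaker and exaggerating the ratio. But a substantial fraction must be cut during a brief equilibration, and we have used a selective affinity step in 1 M salt, which strips off nucleic acids and proteins riding on them, followed by gel filtration. Trace activity could survive, but enough to reshape the curve is unlikely. Rereading the plate later would expose it as falling polarization in the high-protein wells.

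We also rely on a steady signal from the bound state. SAMHD1 can oligomerize on nucleic acid, so the slopes and plateau heights may differ somewhat. Fitting each plateau separately handles the heights, and modest differences in slope won't hide a tenfold separation. We do need roughly 30 µM protein to reach 90% saturation of the weaker probe, and somewhat more to define its plateau well.

So we expect two rising, saturating curves, sigmoidal against log protein concentration, with the phosphorothioate curve about one log unit to the left. The fits should return about 0.3 and 3 µM, giving a ratio near ten: roughly nine with a simple hyperbola, and ten with the quadratic equation that allows for depletion.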